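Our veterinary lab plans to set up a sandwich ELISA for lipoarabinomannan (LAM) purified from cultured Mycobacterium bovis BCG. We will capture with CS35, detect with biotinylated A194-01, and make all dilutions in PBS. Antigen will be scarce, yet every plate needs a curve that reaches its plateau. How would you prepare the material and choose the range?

Most labs would titrate the LAM as supplied, which risks wasting much of it. With these antibodies, purified M. tuberculosis LAM plateaus at an 8- to 10-fold lower concentration after deacylation. The leading explanation is that base uncovers arabinan epitopes hidden by esters, although it might also break up aggregates. For BCG, expect a gain and check it on a small aliquot.

Treat half the aliquot with 0.25 N NaOH, trying two hours at 37 °C first, then neutralize and desalt. Take the other half through the same handling without base. Match the two by recovered carbohydrate and run twofold dilutions on CS35-coated wells, extending the range until both level off. Do not compare them by coating LAM onto polystyrene, where deacylated M. tuberculosis LAM gives a much weaker CS35 signal.

I would drop the step if the matched curves overlapped even though NMR confirmed that the esters were gone. If the treated curve plateaus earlier, deacylate your working stock and build the range around that curve.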